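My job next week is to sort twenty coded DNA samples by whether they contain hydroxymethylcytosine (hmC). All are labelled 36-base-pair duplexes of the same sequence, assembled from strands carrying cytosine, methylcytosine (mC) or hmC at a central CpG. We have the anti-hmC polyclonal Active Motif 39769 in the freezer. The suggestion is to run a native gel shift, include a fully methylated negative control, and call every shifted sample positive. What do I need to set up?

I need to think about what an unshifted lane would mean. With this polyclonal, short hmC/mC and hmC/hmC duplexes bind, while hmC/C duplexes hardly bind at all. Any tube in which an hmC strand was paired with a plain strand would land in my negative pile. The mC/mC control would also stay unshifted, so the gel would look entirely convincing.

I am only being asked whether hmC is present, which means I can give up the pairing. I will fully denature the samples before they see antibody and read them on a dot blot.

Ten minutes at 95°C in 0.4 M NaOH with 10 mM EDTA will separate the strands. Because such short complements find each other quickly, I will load equal amounts onto charged nylon straight from the alkali. Known hmC, mC and unmodified DNA will get the same treatment. Then I will neutralise, fix, block and probe the membrane.

With the known hmC spot showing that detection works, I will call a sample positive when it stands clearly above the mC and unmodified spots.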